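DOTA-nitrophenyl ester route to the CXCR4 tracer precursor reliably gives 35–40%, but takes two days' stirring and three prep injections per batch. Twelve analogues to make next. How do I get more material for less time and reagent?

I'd first check whether you're discarding recoverable product. DOTA nitrophenyl ester can leave extra nitrophenyl groups on the chelator, giving later-eluting conjugates at +121, +242 and +363. If LC-MS shows them, heat an aliquot of the finished reaction at 70 °C for 3 hours, before concentrating or acidifying, to cleave them. If those peaks become product, make that your standard workup, checking that each analogue tolerates warm base, especially peptides. For heat-sensitive ones, try dilute NaOH at pH 11 to 12 for 30 to 60 minutes, then acidify.

For twelve compounds, I'd also trial DOTA-NHS on one. Use 1.5 equivalents and 8 to 10 of DIPEA in dry DMF or DMSO, with the amine at around 50 mM. Unhindered amines usually finish within a few hours. Let the bottle warm before opening, because moisture spoils it.

If the amines are hindered, use 1.2 equivalents of DOTA tris-tert-butyl ester, 1.1 of HATU and 3 of DIPEA, plus extra base for salts. Coupling typically takes an hour or two. Deprotect in 95:2.5:2.5 TFA, triisopropylsilane and water, allowing four hours to overnight and checking for leftover +56 peaks. For peptides made on resin, this is my first choice, since excess reagent simply washes away.

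To cut injections, remove DMF and nitrophenol by ether precipitation, then load in mostly aqueous solution on a shallow gradient. Settle the method on one analogue and run the rest in parallel, making only what you need, since a milligram supplies many labellings.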